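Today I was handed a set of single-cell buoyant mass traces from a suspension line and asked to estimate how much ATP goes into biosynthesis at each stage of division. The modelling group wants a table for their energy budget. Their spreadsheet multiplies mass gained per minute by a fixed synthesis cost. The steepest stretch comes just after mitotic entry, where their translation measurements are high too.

Early-mitotic mass gain can include solutes taken up during swelling, so I could be charging synthesis costs for ions. High translation doesn't rule that out. Before converting anything, I need new traces with vehicle and with swelling blocked by EIPA, starting at 10 µM. I'll verify suppressed swelling and normal G2 growth, then compare translation between treatments. If it is unchanged, I'll feed the inhibited rate into the budget and list the difference as swelling-associated. If it drops, I'll mark that entry unresolved. Cell stocks vary, so I can't borrow a fixed correction.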